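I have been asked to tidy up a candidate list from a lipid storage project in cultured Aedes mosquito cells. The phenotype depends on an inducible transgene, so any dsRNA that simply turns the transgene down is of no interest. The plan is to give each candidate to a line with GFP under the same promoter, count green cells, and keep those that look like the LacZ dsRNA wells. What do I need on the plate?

Looking like LacZ only helps me if LacZ leaves GFP alone. In Drosophila cultures given roughly 100 nM dsRNA, a supposedly inert control can reduce the fraction expressing inducible EGFP. I don't know whether mosquito cells do this, but if mine do, I would keep candidates that suppress the transgene just as much.

So I need untreated wells, buffer wells, LacZ, and an unrelated dsRNA made the same way, with no predicted 19-nucleotide matches to Aedes transcripts. I'll put them on one plate, at the screening dose with identical induction, and record percent positive and per-cell brightness in three independent runs. I'll set my tolerance beforehand.

If both dsRNAs sit comfortably within that tolerance of untreated cells, LacZ stays. If both fall similarly, I'll keep a dose-matched baseline and try less RNA, or examine my handling if buffer also lowers GFP.

If LacZ falls alone, that implicates the reagent without telling me how it acts. Others have switched controls and retested, though without a direct comparison showing that the bias goes away. In that event I'll adopt the unrelated dsRNA and repeat both the GFP and lipid assays for every retained candidate.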